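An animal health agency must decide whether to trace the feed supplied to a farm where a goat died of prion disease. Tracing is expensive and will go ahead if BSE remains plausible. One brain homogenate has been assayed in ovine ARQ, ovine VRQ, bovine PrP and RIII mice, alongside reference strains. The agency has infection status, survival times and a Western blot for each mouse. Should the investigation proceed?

Proceed unless both the cross-host transmission profile and the individual blots support scrapie. The reasoning follows from how the data arise.

Each band reflects an agent acting in a particular recipient. Consequently, BSE sometimes gives 21K, scrapie sometimes gives 19K, and even lines sharing a PrP sequence need separate references.

Hosts also differ in susceptibility to each strain. Easier transmission means more positives and earlier deaths, so combine them as efficiency = fraction positive × survival score, omitting negatives lost before day 100. Mean survival among positives scores 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day intervals, and 0.17 from day 600.

Because the homogenate is shared, differences between lines mainly reflect strain and host compatibility. VRQ efficiency below both ARQ and bovine efficiency suggests BSE. Mostly diglycosylated PrPSc in bovine PrP mice and 19K in RIII mice corroborate it.

Conflicting results or poor transmission everywhere leave BSE plausible. Evidence is limited, low titre can distort rankings and mixtures are untested, so check your references before cancelling any tracing.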